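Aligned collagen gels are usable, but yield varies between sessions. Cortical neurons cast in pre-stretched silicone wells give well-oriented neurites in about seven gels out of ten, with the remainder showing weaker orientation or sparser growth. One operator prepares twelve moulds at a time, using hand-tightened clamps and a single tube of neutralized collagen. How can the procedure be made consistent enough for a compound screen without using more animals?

I would standardize stretch and timing first, since clamps slip and neutralized collagen starts assembling while cells settle.

1. Use fixed stops and a torque screwdriver, checking strain with ink marks. Retire slack moulds.
2. Neutralize enough for four moulds at a time on ice, using one collagen lot at pH 7.2 to 7.4. Add cells last, remix gently between wells, and cast within five minutes.
3. Release each mould as fibrils first appear, about five minutes after loading at room temperature. Earlier release aligns poorly, while release after setting can kill neurons over the following days.
4. Fix the cell density, release speed and subsequent gelation time at 37 °C.
5. Record casting order, hold time and clamp position. Late failures implicate the mixture or hold, while positional failures implicate the clamps.

Optimize with cell-free gels, checking alignment by confocal reflectance, then confirm day 3 survival with surplus neurons. If variation persists, use smaller gels to make spares, apply preset acceptance criteria before dosing, and randomize compounds and vehicle within each session.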